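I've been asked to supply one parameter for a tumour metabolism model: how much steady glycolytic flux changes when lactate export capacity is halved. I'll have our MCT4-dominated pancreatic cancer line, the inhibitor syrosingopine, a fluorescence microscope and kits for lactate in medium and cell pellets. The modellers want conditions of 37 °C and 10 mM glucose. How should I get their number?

Capacity and throughput are different things here. Flow across a barrier depends on both its leakiness and the gradient, and I only control the first. If production carries on, the gradient grows until the flow recovers.

So lactate should gather in the cytoplasm after dosing, and an early reading could give the modellers a temporary dip as though it were permanent. Would high pellet lactate plus persistently low output settle it? No, because the cells might also have acidified. In pancreatic lines, a tenth of a unit below pH 7.2 removes roughly 20% of flux. Either mistake would give the transporter too much control in the model.

Accumulated lactate can largely cancel partial inhibition, but I can't just enter zero. Other labs' results are mixed, and breast and osteosarcoma lines can stay suppressed. I need sustained flux against measured permeability in our cells, with intracellular pH known.

I'll start around 1 µM and read pH with calibrated cSNARF1 at every dose. For permeability, I'll load with 30 mM lactate for five minutes and remove it rapidly, keeping drug present. The initial pH slope times intrinsic buffering capacity, measured by stepwise ammonium removal, gives efflux, which I'll divide by internal [H⁺] × [lactate]. Then I'll follow output for 16 hours in strong buffer, and report the settled slope where permeability is halved and intracellular pH is unchanged.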